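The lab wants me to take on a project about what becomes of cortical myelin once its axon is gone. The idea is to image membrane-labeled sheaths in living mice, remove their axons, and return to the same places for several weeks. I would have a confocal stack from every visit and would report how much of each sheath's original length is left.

The arithmetic is simply 100 × current length / baseline length. What needs thought is the current length, because these sheaths can turn into rows of bright fragments. Dim membrane may still join them, and there is some qualitative evidence that confocal can overlook it. If I deduct every dark interval, anything I failed to detect gets recorded as loss.

My first session should therefore go to a few fragmented sheaths and their intact neighbors, imaged again with higher power or extra averaging. I am looking for a fine strand, brighter than adjacent background, that tracks the sheath in single optical sections. A haze or a process cutting across will not qualify. Every qualifying strand stays in my length. I still expect real shortening, with most sheaths gone in about a month.

If the retuned confocal reveals strands, I will lock those settings before baseline. If it does not, I will view the same sheaths by two-photon, using that for the series if it adds meaningful length and keeping the confocal otherwise.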